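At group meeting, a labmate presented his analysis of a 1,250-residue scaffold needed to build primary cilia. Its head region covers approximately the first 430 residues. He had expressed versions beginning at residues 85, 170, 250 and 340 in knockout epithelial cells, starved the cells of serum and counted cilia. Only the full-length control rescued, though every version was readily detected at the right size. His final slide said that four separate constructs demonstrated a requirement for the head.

The slide claims more than the experiment supports. All four proteins begin partway through the head, so all four carry an incomplete piece of it. If such a piece folds badly or interferes with the rest of the scaffold, he would get exactly these results even if cilia could form without a head. Detecting the proteins says nothing about their folding. It feels safe to assume that a still larger deletion would also be dead, but that deletion may remove the very thing causing the failure.

His priority should be a truly headless scaffold. He should refine the boundary from conservation and predicted structure, then make several versions starting around it, perhaps at residues 420, 431 and 445. A head-only construct, made by truncating from the C terminus, would complete the comparison.

Next he should replace his yes-or-no scoring with a number. For each construct, he can subtract the knockout's ciliated fraction, divide by the similarly corrected full-length value and multiply by 100. He must count enough cells to see a small fraction of normal rescue, and he should score constructs even when they are not visibly concentrated at the basal body. Plotting these values against starting residue will show whether rescue reappears as the last of the head is lost. Any such result needs repeating in independently derived lines.

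He can also coexpress the original four with the intact scaffold. Fewer cilia would point to dominant interference, while no change would leave self-inhibition possible.

Should a headless version rescue, the head is dispensable in these cultured cells, with whatever loss of efficiency he measures. It might still be vital in an embryo. Should all of them fail at normal abundance, ideally while still binding known partners, he can argue for a requirement and probe conserved head residues with short alanine substitutions in the intact protein. Either outcome is plausible. Meanwhile, the slide should say only that the four truncations do not rescue.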